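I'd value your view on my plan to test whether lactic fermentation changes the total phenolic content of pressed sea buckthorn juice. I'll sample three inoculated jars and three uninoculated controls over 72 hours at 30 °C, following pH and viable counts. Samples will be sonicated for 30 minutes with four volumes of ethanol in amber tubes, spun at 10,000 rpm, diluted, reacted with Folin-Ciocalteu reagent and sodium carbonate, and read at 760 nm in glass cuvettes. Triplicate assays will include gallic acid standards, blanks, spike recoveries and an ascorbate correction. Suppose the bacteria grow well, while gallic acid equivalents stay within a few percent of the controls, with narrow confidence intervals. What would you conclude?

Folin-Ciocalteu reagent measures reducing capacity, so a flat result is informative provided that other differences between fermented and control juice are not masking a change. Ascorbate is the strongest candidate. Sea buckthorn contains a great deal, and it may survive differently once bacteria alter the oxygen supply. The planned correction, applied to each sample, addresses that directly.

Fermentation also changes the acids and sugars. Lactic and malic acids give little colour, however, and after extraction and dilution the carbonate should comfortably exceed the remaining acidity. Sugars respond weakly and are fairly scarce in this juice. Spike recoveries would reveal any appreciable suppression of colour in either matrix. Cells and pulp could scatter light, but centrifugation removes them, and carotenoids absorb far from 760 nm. What else leaves with that pellet, though? The plan assumes that sonication in ethanol has dissolved everything reactive, and no control tests this, since a soluble spike need never associate with pulp. Bacterial growth could also change how much the solids retain, so the loss need not cancel against uninoculated juice.

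Its size is known only from experimental measurement, and that evidence is narrow. In this juice, a fast spin before the reaction can discard up to about a third of the response despite sonication, and the share varies enough to conceal most of a fermentation-related rise.

The flat result would therefore describe the supernatant without establishing that total phenolics are unchanged. The assay should be run on resuspended, uncleared extract, with filtration at 0.22 μm after colour development and identical handling of standards and blanks. Running the spin-first version alongside on the earliest and latest samples from both groups would show how much it misses.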